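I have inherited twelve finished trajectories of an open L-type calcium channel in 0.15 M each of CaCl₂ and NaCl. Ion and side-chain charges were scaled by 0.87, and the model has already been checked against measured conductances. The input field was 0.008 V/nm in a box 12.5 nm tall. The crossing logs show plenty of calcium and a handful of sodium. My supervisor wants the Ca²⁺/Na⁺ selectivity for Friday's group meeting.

The field and box height put these runs at 87 mV, since the effective voltage is the scaling factor times the field times the height: 0.87 × 0.008 V/nm × 12.5 nm.

That matters because crossing ratios can mislead when someone turns up the field to collect events faster. Calcium in the filter normally keeps sodium out, and by about 200 mV a simulated pore with a strong calcium preference can pass both ions about equally. Had these runs been up there, I would need a new series at about 100 mV or less. They are already in that range, so the ordinary count is the right analysis.

I will pool the complete crossings from all twelve trajectories and divide calcium by sodium. The concentrations are equal, so they need no correction. The few sodium events will dominate the error, and I will give an exact 95% counting interval. Friday's slide will show both counts, the ratio and its interval, labeled as this model's selectivity at 87 mV.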